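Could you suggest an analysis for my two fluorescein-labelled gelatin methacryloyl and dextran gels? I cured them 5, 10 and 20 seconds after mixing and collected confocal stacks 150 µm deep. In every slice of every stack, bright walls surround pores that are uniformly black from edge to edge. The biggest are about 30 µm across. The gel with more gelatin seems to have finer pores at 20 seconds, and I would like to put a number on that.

A standard distance-based analysis will suit these gels. It underestimates pore size when droplets of labelled matrix or fluorescent aggregates sit inside the pores, because it takes them for walls. Your pores are black right across, throughout both formulations, so the nearest bright voxel belongs to a real wall. You can use the masks as they come.

Correct the loss of intensity with depth, then segment all stacks by the same procedure and compare the outlines with the raw images. Enter the true voxel dimensions, resampling to cubic voxels if your software requires them. Compute the distance transform and local thickness of the dark phase, and report mean local thickness as the volume-weighted mean pore diameter. The same masks give you phase fractions. Your stacks are about five times deeper than the largest pores, so a 3D measurement is reasonable.

Plot diameter against curing delay, showing the variation among independently prepared gels. If the gelatin-rich formulation is consistently lower at 20 seconds, read that as a real difference in wall spacing.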